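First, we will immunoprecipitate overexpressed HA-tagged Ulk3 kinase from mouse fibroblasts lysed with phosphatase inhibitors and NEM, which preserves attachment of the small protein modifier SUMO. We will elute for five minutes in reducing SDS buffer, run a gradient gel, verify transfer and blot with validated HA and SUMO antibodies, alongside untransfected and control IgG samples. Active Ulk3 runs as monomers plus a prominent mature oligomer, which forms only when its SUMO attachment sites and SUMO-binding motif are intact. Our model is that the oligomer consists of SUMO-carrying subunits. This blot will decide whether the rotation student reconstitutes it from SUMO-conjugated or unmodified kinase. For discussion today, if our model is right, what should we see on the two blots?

The HA blot is the easier one to predict. You should see unmodified Ulk3, probably one or more conjugated forms shifted by roughly 15 to 20 kDa per SUMO, and the prominent oligomer. It is tempting to expect the SUMO blot to repeat that pattern without the unmodified band, with the oligomer brightest because it carries the most SUMO.

Loss of SUMO during preparation should not upset that much, since NEM inhibits the proteases and the isopeptide linkage survives reduction. Poor transfer of a large complex is also a minor concern, because you verify transfer and HA will show whether the oligomer arrived. Your controls should identify antibody chains and background bands.

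However, an oligomer that runs as an oligomer after five minutes in reducing SDS has evidently not come apart. Unless it is covalently linked, it retains substantial structure. Its dependence on both attachment sites and the binding motif suggests that SUMO on one subunit is gripped by another, which would put SUMO inside the very contacts that resist SDS. The antibody might therefore barely reach it, while an exposed HA tag remains easy to detect. Validation against free SUMO or unfolded conjugates would not cover this case. Efficient assembly would also drain the pool of conjugated monomers, leaving most of the SUMO where it is hardest to see. A blank at the oligomer would then look just as though SUMO had helped assembly and subsequently left.

So if your model is right, I would expect monomers and a strong oligomer with HA, and shifted monomers with SUMO, but with a substantial risk that the oligomer is faint or absent on the SUMO blot. I am unsure how complete the masking would be, but confident that a blank cannot justify choosing unmodified kinase. Before the student commits, excise the oligomer band, denature and digest it thoroughly, and measure SUMO relative to Ulk3 by mass spectrometry.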